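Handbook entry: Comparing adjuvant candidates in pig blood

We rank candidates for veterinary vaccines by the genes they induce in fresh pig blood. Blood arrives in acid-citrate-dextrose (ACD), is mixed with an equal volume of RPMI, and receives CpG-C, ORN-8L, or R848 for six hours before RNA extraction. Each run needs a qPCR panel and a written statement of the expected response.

1. Sort candidates by chemistry, because receptor identity alone can mislead. In human blood handled this way, expect the oligonucleotides CpG-C and ORN-8L to induce mainly IL-1/NF-κB genes with little or no interferon signature, although CpG-C induces interferon in isolated mononuclear cells (PBMCs). Expect both programs from the small molecule R848, and interferon from R837.

2. Titrate each oligonucleotide in blood and PBMCs from the same pigs before ranking anything. The human evidence is limited, labs disagree, and TLR ligand preferences differ between species.

3. Measure inflammatory genes (IL1B, IL6, TNF, NFKBIA) as well as interferon-stimulated genes (IFIT1, ISG15, MX1, RSAD2). An interferon-only panel could make an active candidate look inert.

4. Run R848 to confirm interferon production and porcine IFN-α to confirm responsiveness.

5. Report the percentage of each gene set induced at least twofold over that animal's unstimulated well. Pooling the sets hides which program dominates.

6. Before discarding a candidate, review the controls. If they work and it induces interferon only in PBMCs, suspect the blood matrix. Exclude endotoxin too, since it also drives inflammation.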